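Anyone growing fly cells would assume that complete medium is complete. I read that it can fall short when they overproduce Hedgehog, a protein whose maturation uses up cholesterol. They can't synthesise sterols, so immature protein accumulates inside and secretion looks poor until cholesterol is added.

Pichia yeast growers similarly trust the ammonia that controls pH to cover nitrogen needs. In diluted salts, though, the ammonium reserve is small, and secreted product can suddenly be destroyed, possibly by proteases from starving cells. My note on both is that being fed doesn't mean being fully supplied.

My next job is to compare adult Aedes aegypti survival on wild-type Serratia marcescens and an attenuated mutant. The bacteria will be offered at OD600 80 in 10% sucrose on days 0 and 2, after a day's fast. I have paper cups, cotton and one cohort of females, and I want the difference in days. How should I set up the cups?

My instinct is to offer one feeder so that everyone must drink, but that would again trust the fuel supply to cover every need. Whatever it lacked would show up as sickness. Sugar corresponds to the medium, clean water to the cholesterol or ammonium, and early death to the lost product. I'd overrate the harm from infection.

The analogy gives me neither the mechanism, which is untested, nor the size. The little mosquito evidence available says that water buys about three days of median survival with the wild type and twelve with a mutant, so forbidding it could hide nine days of difference.

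Unlike those supplements, mine must be offered separately. I'll give every treatment, controls included, a sterile-water feeder, refreshed daily and too far from the sugar for wicking. I'll keep matched no-water cups for comparison. Since water may reduce bacterial intake, I'll plate six guts per group from spare cups at 24 to 48 hours.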